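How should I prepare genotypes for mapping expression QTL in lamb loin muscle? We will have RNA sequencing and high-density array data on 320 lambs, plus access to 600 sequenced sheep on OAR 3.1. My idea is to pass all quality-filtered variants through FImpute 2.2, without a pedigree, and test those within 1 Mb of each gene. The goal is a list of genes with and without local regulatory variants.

Your list depends on imputation quality around each gene. Where genotypes are poor, a real expression QTL can vanish, and a good genome-wide average gives no warning.

First, take 70–74 Mb out of the chromosome 10 input. FImpute 2.2 can quit the entire chromosome over that interval despite quality filtering, and it completes once the interval is gone.

Next, map accuracy along the genome. Some stretches impute badly in successful runs, possibly through a shortage of array markers or through alignment or assembly faults. Hold out 120 of the sequenced sheep at a time, over five rounds, leaving them only their array genotypes and imputing them from the remaining 480. Calculate the correlation between real and imputed calls at each hidden variant, and take its mean in consecutive 1-Mb bins. Mark bins far below the rest, at around 0.7 or less, and look closely at the major histocompatibility complex on chromosome 20.

Report the deleted interval as unimputed. Test genes in the marked bins, but label both their hits and their null results as low confidence.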